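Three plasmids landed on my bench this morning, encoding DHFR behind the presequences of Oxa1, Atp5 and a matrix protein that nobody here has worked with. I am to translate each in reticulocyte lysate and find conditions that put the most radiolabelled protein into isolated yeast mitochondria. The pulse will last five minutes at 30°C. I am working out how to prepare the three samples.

It would be convenient to precipitate all three with ammonium sulfate and redissolve them in 8 M urea, but the effect depends on the presequence. Atp5 is weak, and its fusion tends to gain from unfolding. Oxa1 is strong and tends to lose, most likely because the treatment separates it from lysate helpers such as TOMM34.

So the Oxa1 fusion stays in undiluted lysate until the moment I mix it into prewarmed mitochondria supplied with ATP and NADH. I must not make a working dilution, where it could aggregate within ten minutes. Atp5 is my candidate for urea. I cannot judge the newcomer from presequence length alone.

Since this pattern rests on only a few fusions, I will run each translation both ways under my actual pulse conditions. Digestion will use proteinase K at 100 µg/ml for 30 minutes on ice, with de-energised controls to expose resistant DHFR outside. For each construct, I will pick the larger absolute protected mature signal, because a percentage of recovered input would hide material lost during precipitation.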